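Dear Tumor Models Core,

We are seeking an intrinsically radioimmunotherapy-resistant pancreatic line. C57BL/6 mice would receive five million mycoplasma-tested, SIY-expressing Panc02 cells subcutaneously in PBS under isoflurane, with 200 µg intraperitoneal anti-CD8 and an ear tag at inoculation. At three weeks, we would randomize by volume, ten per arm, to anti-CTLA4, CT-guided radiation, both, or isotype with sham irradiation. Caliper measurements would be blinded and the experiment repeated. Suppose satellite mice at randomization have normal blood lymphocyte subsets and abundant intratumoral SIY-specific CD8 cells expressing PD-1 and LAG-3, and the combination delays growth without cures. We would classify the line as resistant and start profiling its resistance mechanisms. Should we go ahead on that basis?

Growth delay without cure reflects both the tumor cells and the host's immunity, so calling it intrinsic requires that the host had a fair chance to respond. Mycoplasma has been addressed, and isoflurane and ear tagging are unlikely to determine a response three weeks later. Wholesale loss of SIY also seems less likely with so many specific cells in the tumor.

The anti-CD8 at inoculation is harder to dismiss. A 200 µg dose of a depleting antibody can suppress CD8 cells for roughly a few weeks, covering the period when five million injected cells would normally prime a response and seed the tumor with resident T cells. Radiation plus anti-CTLA4 may depend heavily on that existing immunity. Even if the antibody is there only to help engraftment, it could make a sensitive line appear resistant.

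Your satellite findings would not exclude this. Normal blood subsets show that numbers have recovered, without showing that the early response was rebuilt. SIY-specific cells could have arrived late, and PD-1 and LAG-3 accompany recent activation as well as exhaustion. A sensitive line in a transiently depleted host could produce every result you describe. Because all four arms receive anti-CD8, repeating the experiment would reproduce the ambiguity.

I would hold off on classification and profiling, and make one change: randomize mice to anti-CD8 or its isotype at inoculation, then run the treatment comparison at matched tumor volumes, recording take rates. Cures only in undepleted mice would point to resistance created by the protocol, while similar failure in both groups would justify profiling. If tumors establish only after depletion, you could claim resistance only in that conditioned model. I am confident that the present design cannot separate these explanations, though less sure how much the depletion will change the response.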